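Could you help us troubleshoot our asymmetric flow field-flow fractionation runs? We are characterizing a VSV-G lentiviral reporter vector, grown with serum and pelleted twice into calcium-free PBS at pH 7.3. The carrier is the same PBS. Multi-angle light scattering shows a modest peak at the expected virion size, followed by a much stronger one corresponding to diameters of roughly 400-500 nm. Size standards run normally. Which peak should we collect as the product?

Collect both, because the late peak may be clustered vector. Washing away serum lets VSV-G particles associate even in neutral, calcium-free PBS. Keeping only the expected peak could waste usable product.

1. Run carrier and identically processed mock harvest under unchanged settings. Assay both vector fractions for p24, since scattering exaggerates the abundance of large objects.
2. Most importantly, mix several vector dilutions with zero to 10% serum, counting residual serum and keeping pH below 7.4. Calculate late-peak scattering area divided by virion-peak area. It should fall as serum per virion increases.
3. Run serum blanks, because serum also scatters. Confirm dispersal by checking that signal and p24 pass a 0.2 µm filter in spare aliquots.
4. Test whether anti-VSV-G antibody and magnetic beads deplete the late material.

Your channel concentrates particles during focusing and separates them from serum protein, so clusters might form again during the run. The evidence for this behaviour comes from one laboratory and may not transfer exactly. Check each mixture by batch DLS before injection.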